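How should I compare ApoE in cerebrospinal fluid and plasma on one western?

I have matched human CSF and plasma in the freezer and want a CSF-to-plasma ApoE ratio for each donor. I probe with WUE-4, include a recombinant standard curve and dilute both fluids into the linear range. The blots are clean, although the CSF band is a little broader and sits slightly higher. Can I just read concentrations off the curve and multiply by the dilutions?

Treat both fluids with neuraminidase, run mock digests beside them, and take your ratios from the treated lanes. WUE-4 responds more weakly to ApoE that carries sialic acid, even on a denaturing gel. CSF ApoE is generally more sialylated than plasma ApoE, which would fit your higher band, so your ratios risk coming out too low. The standard curve cannot rescue them, since it assumes that a nanogram gives the same signal in every lane. Drawing a bigger box around the band won't help either.

1. Dilute each fluid in a buffer that suits the enzyme, with protease inhibitors. Leave out SDS, which can inactivate it.
2. Make two equal tubes from every specimen. Put broad-specificity neuraminidase in one and the same volume of buffer in the other, and start with an hour at 37°C.
3. Add loading buffer and run the partners side by side. Give the enzyme a lane of its own to rule out cross-reactivity.
4. Look for the slow material to merge into a faster band, and verify that a longer incubation brings no further signal.
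5. Check your linear range again, because the treated lanes may be brighter.
6. Total the ApoE bands in each lane and work out G = treated / mock for every specimen.
7. Divide treated CSF by treated plasma, allowing for dilution. This equals your mock ratio × G(CSF) / G(plasma).

If digestion is complete and the two gains match, the bias cancels and your original calculation stands. Don't borrow anyone else's gain, as there is no established correction factor. The evidence comes from this one antibody and cultured liver cells, so your own pairs are what will show how much it matters in CSF. Back up any important conclusion with mass spectrometry of unglycosylated peptides, and label the blots you already have as immunoreactivity only.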